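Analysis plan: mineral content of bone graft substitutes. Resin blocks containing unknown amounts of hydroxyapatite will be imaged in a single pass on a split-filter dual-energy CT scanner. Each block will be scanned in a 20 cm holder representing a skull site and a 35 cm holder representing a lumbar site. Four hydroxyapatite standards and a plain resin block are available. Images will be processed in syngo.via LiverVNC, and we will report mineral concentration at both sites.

A run with default settings could return meaningless lumbar values, with virtual non-contrast (VNC) images pinned at either end of the HU scale. LiverVNC adjusts the entered dual-energy ratio for size as though the material were iodine, which overcorrects calcium. Split-filter ratios can fall with size, so the adjusted ratio apparently nears or crosses one, where decomposition is unstable. Sequential 80/140 kV ratios can instead rise, giving residual calcium and readings about a fifth low. That figure therefore cannot be borrowed as a correction.

These trends come from one scanner, so we will establish our own.

1. We will scan the standards in both holders, fit low-energy against high-energy HU, and compare the slopes.
2. We will disable the iodine beam-hardening correction and enter each holder's own slope. Sharing one slope could cost a couple of hundred HU.
3. With fat and resin as basis materials, we will calibrate enhancement against concentration in each holder.
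4. We will compare VNC values with plain resin. Residuals climbing with concentration mean the ratio is too high, and declining residuals mean it is too low.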